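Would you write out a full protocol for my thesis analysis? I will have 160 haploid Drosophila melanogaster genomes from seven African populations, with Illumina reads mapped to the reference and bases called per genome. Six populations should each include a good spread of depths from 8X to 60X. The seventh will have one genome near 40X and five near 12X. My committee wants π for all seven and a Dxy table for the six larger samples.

The most consequential choice is to avoid requiring that a site be called in all or nearly all 160 genomes. Sites with missing calls are disproportionately variable. Requiring all of them discards most variation and makes the reference each genome's closest relative, and tolerating one absence still loses variation. Poor mapping of divergent reads or a caller's preference for the reference might explain the missing calls, but the cause is not established.

1. Quality-mask each genome independently, keeping invariant calls, and record its mean depth.

2. Calculate each pair's distance as the number of differences divided by the number of sites called in both. Calculate each genome's distance to the reference in the same way.

3. Plot each genome's mean distance to its own population, and its reference distance, against depth. Expect a steep rise followed by a gentler one. Shallow genomes look too similar to others even when nearly complete, so call rate cannot stand in for depth.

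4. To show populations together, use distance to a panel about equally related to all seven. Otherwise ancestry can pass for a depth effect.

5. Repeat the plots with any completeness filter you were considering. Assess the per-site diversity retained and the shift toward the reference. Strict filtering flattens the trend while increasing bias, so flatness is no evidence of success.

6. Choose a depth cutoff where the unfiltered curve levels off. A mean above 25X works in these flies, but use your own curve.

7. Using genomes above the cutoff and no completeness threshold, average within-population pairs for π and between-population pairs for Dxy.

8. Replot. Compare the effect of the modest remaining slope with each population difference you intend to claim.

9. For the seventh population, average the distances between its deep genome and its five shallow ones. Divide by the average for pairs of matching depths, about 40X with 12X, in a well-sampled population. This depends on having that one deep genome.

Note in the thesis that a bias shared by all genomes could remain. Give the committee deep-genome π and Dxy for the six populations, and relative π for the seventh.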